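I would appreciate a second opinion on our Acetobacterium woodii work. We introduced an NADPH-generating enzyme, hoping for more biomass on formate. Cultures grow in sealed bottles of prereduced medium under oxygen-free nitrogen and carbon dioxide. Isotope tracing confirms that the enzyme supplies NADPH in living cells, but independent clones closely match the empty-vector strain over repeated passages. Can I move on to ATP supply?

Yes, go ahead. An NADPH enzyme can sometimes conceal its benefit by raising reactive oxygen species, particularly when formate hampers aerobic respiration. Reports on that are inconsistent, so it needs checking in each aerobic strain. Your bottles, however, contain no oxygen to accept stray electrons, and an antioxidant comparison would add nothing.

Calculate the engineered-to-control biomass ratio and its confidence interval as usual. If the interval excludes a worthwhile gain, conclude that extra NADPH alone does not improve growth here. Then examine energy supply, starting with dry weight per formate consumed.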